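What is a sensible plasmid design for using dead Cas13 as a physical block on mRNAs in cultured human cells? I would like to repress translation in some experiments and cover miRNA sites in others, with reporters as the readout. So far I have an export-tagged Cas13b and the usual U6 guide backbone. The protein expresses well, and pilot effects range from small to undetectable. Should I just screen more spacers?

Fix where the guide ends up before screening further. Both of your applications take place in the cytoplasm, whereas guides transcribed from U6 accumulate mainly in the nucleus. This holds back Cas13b too, however routinely it is paired with U6, and an export signal on the protein is not enough. Even a spacer that cuts well can block poorly or not at all.

Use a stripped-down U1 snRNA gene, whose transcripts receive a cap and leave the nucleus. Reading from 5′ to 3′, you need five parts.

1. The promoter is about 400 bp from human U1.
2. The first transcribed base should be A. G is weaker, and C or T gives scattered starts.
3. Your guide takes the place of the complete snRNA body. Omit stem-loop 4, and be sure to omit the Sm site, which drives re-import. Cas13b takes a 30-nucleotide spacer ahead of its repeat, while CasRx takes a 23-nucleotide spacer behind its repeat. Your existing spacers can be reused.
4. The native U1 downstream stretch, around ten nucleotides, comes next.
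5. The U1 3′ box finishes the unit and substitutes for a polymerase III terminator or poly(A) signal.

Your export-tagged Cas13b is suitable as it is. Avoid nuclear localisation signals, and if you move to CasRx, use it untagged.

Establish that each spacer works with active nuclease, then switch to the dead protein, aiming at the start codon for translational repression. To learn how much you have gained, test identical spacers under U1 and U6, each with its own non-targeting control. You can verify export by RNA FISH, provided Cas13 is co-expressed, since the guides appear short-lived when unbound.

Be aware that support comes from transient transfections of human lines. Blocking has been shown only with PspCas13b, and imaging only with CasRx. Shielding against endogenous miRNAs, viral delivery and animal use remain untested. For nuclear jobs such as splicing, stay with U6 and nuclear Cas13.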